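When something disappears, how do we know where it went? In the Congo red assay, dye missing from a centrifuged culture's liquid is assumed to have bound bacterial polysaccharide. Yet gentamicin, included to maintain plasmids, can send dye into the pellet by itself. The assay counts both fates as binding.

In general, a measurement of loss cannot distinguish between exits, and overstates one if it ignores another.

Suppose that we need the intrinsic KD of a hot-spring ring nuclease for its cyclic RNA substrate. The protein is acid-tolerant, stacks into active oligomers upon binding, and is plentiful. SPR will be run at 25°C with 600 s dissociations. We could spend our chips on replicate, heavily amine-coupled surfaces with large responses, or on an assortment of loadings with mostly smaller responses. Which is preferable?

An off-rate is also a measurement of loss. Release of intact substrate is the exit we intend to follow, as polysaccharide binding was for the dye. Cleavage takes the place of precipitation: crowded subunits probably stack, cut the ring and let the products go. Heavy loading can thus make binding look around fiftyfold weaker, while stacking provides no evident tightening. Replicates would simply reproduce the error.

Gentamicin can be omitted from a culture, but here the binder is itself the catalyst, so we must hinder its assembly. Choose the range of loadings, coupling six twofold dilutions between 1 µM and about 30 nM. Check that each offers measurable signal, using Rmax = immobilised RU × ligand mass/protein mass. On every surface, run the substrate and a non-cleavable, fully 2′-fluoro analogue. Take the substrate's KD from the plateau at low density, and confirm that the analogue gives about that value throughout.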